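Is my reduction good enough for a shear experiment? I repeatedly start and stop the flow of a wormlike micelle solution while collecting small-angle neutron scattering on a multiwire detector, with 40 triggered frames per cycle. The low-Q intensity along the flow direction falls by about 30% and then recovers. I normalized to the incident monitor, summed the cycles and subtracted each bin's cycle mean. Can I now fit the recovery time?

A hasty verdict of "detector artefact" would throw away a real relaxation. Wire detectors can have a frame-locked modulation that survives mean subtraction and spreads from beam spots into low-Q data. It is of the order of a part in 1,000 per pixel, so it matters when you seek a few parts in 10,000. Such work needs an identically cycled blank. Your 30% change is hundreds of times larger than that modulation. Keep your monitor normalization, fit the recovery with an exponential plus a constant, and inspect the residuals as usual.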